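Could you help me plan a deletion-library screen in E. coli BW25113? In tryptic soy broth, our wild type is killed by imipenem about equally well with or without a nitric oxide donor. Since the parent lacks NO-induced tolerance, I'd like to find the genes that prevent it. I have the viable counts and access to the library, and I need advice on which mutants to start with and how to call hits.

Survival counts under NO depend strongly on the medium, so your parent may already have the phenotype. In rich broth, E. coli appears to retain the proton motive force that imipenem killing needs, even with respiration inhibited. A dose that barely helps there can spare most cells in minimal glucose. Settle this before choosing mutants.

Grow and challenge exponential wild-type cultures in your broth and in minimal salts with 0.4% glucose, at equal doses, density and aeration. Run untreated, donor, drug and combined tubes. Add a nonlethal dose of CCCP, around 50 µM, with and without drug as your positive control. After 15 minutes of NO, check depolarization with 1 µM DiSC3(5) against untreated and depolarized references from each medium.

Score protection as log10(surviving fraction with both / surviving fraction with drug alone). If the parent depolarizes and survives more in glucose, your screen is really asking what keeps the membrane energized in broth. Start with fermentation and NO detoxification mutants, and call hits against replicate parent cultures in the same medium.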